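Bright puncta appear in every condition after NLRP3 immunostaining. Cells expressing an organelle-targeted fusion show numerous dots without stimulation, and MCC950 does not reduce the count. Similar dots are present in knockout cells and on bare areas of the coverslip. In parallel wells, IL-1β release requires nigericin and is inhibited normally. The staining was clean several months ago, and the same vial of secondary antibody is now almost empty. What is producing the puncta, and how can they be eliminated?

The puncta are almost certainly aggregates of the old secondary antibody. Dots in knockout cells and on bare glass cannot be NLRP3, and your IL-1β results show that the pathway is behaving normally.

Use a fresh vial, spin it at about 15,000 g for ten minutes at 4°C, and pipette from the top. To confirm the cause, compare old and new secondary on knockout coverslips with no primary. Only the old one should give dots.

If both do, make fresh blocking buffer and pass it through a 0.22 µm filter. If neither does, spin or replace the primary. Keep coverslips wet throughout.

Aliquot the new vial on arrival, and repeat the fusion counts once the knockout is clean, since the aggregates may have hidden real puncta.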